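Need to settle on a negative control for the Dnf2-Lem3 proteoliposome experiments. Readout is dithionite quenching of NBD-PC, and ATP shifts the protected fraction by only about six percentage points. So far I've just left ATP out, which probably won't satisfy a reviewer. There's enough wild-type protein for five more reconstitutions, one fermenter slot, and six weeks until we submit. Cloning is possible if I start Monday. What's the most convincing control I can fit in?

I'd use the fermenter slot for catalytically dead Dnf2-Lem3, with the glutamate of the DGET motif changed to glutamine, and assay it with MgATP. That keeps both protein and nucleotide present, so it tests whether your shift needs turnover by Dnf2. The phosphorylation-site Asp to Asn mutant is also accepted, but such mutants can yield poorly or associate less well with their partner subunit, which is a gamble with one run.

Order primers now and make both on Monday. Allow two weeks for cloning and transformation, then blot 50 mL inductions beside wild type in week three, checking that both subunits solubilise. Ferment the glutamate mutant unless the other looks clearly better, and purify in week four. That leaves week five for assays and one spare.

Meanwhile, spend one wild-type reconstitution comparing ATP, no nucleotide, AMP-PNP, and ATP plus about 1 mM orthovanadate, all on aliquots of the same liposomes. Match free magnesium, pH and ionic strength, since small differences matter with a six-point signal. Save three reconstitutions for independent replicates alongside the mutant, using the same lipid mix and protein-to-lipid ratio, and keep the fifth in reserve. Include protein-free liposomes with and without ATP each time, as they cost you no enzyme.

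Report the ATP-dependent change within each reconstitution and show the individual points, because baseline protection varies between batches. Run the floated proteoliposomes on a gel to show comparable incorporation, and check that the dithionite plateaus are similarly flat, so nobody can blame missing protein or leaky vesicles for the mutant's result.

If neither mutant expresses by the end of week three, ferment more wild type and submit with the AMP-PNP, vanadate and protein-free controls. Together they make a defensible case for hydrolysis-dependent transport.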